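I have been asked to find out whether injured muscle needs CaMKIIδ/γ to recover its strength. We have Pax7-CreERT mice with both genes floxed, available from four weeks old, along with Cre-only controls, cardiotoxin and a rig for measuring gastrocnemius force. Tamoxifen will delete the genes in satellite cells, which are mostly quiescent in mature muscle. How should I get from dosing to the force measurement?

Any design will depend on a removal step, and I must ask what that step leaves behind. A catalyst works repeatedly, so a leftover fraction can have a large effect in a sample labelled free of it.

I am reminded of sugar assays in which an isomer-converting enzyme is filtered out before a second enzyme is tested. Traces probably slip through and keep converting, so the second enzyme appears to accept sugars that it doesn't.

Tamoxifen is my filter, and it only removes DNA. If resting cells keep their kinase, force could recover normally and I would wrongly call CaMKII dispensable. The evidence is preliminary, but this protein can remain in quiescent satellite cells three months after deletion, so I can't count on a pause to clear it.

Making the cells divide should work better. Every group will get six daily tamoxifen doses, weekly doses until week 8, and then cardiotoxin purely for depletion. After eight weeks of repair, I'll blot myoblasts from a separate injured cohort against controls. If CaMKII is gone, I'll injure the same muscle again and measure force during that second recovery, starting at day 14.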